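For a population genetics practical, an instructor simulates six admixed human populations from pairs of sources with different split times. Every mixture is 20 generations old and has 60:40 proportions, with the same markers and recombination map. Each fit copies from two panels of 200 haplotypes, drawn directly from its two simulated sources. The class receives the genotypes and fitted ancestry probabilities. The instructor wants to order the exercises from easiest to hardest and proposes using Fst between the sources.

A copying model recognises ancestry through its donors. Source Fst becomes misleading when those donors are stand-ins related about equally to both sources. Here each panel comes from the source itself, and panel size, date and proportions are fixed. The proposed ordering is sound, as the following argument shows.

An admixed chromosome consists of tracts inherited from source a or source b. Suppose an allele has frequencies u and v in these sources. Observing it contributes log(u/v) to the log odds of ancestry a. For small differences, the expected evidence per site in favour of the correct source is approximately

(u − v)²/[2m(1 − m)], where m = (u + v)/2.

This is roughly proportional to Fst. The shared date, proportions and map give comparable numbers of markers per tract, so evidence per tract grows with divergence. Linkage complicates the sum, but the expected direction holds.

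To apply this, first compute Weir–Cockerham variance components between each pair of panels, using the sample counts at each site. There is no need to reconstruct sources that were sampled directly. Second, add up the numerators, add up the denominators, and take their ratio. Third, order the exercises from highest Fst to lowest.

Fourth, check the order against the fits. If X is a calibrated probability for the true ancestry indicator Z, then Cov(X,Z) = Var(X), and their squared correlation is Var(X)/Var(Z). Over G haploid positions, this gives

E[r²] ≈ [ΣX² − (ΣX)²/G]/[ΣX − (ΣX)²/G].

For diploid dosage, substitute X = X₁ + X₂ and include an extra 2ΣX₁X₂ in the denominator.

Finally, because that expression assumes a correct model, compare it with the squared correlation between the probabilities and the simulated truth. Pairs with nearly equal Fst may swap places by chance, but the instructor should begin with the most divergent pair.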